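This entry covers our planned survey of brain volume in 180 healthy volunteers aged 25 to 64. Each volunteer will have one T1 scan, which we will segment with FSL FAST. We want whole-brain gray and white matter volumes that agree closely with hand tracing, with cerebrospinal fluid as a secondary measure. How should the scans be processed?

1. Extract and bias-correct each brain, then segment without priors, saving the partial volume maps. This matters most: MNI initialization matches hand tracing worse than no priors, and some of its error survives averaging.
2. Sort volunteers into four ten-year bands, because active priors of the wrong age reduce accuracy. Five-year bands perform similarly.
3. Make each band's template by rigid alignment, then repeated nonlinear registration and averaging, so that anatomy lines up. Warp the tissue maps onto it and average them into priors.
4. Register the matching priors to each volunteer and resegment with `-A` for the priors, `-a` for the transform and `-P` to keep them active. Age matching has no clear benefit at initialization alone. Expect better gray matter overlap than in step 1, without a clear white matter gain.
5. Fluid may not benefit, so segment about ten scans across our ages with our priors, none, and published age-matched prior-free averages kept active. If fluid differences are negligible for the survey, keep step 4's output. Otherwise, use whichever best matches hand-traced fluid on Dice overlap and signed volume difference.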